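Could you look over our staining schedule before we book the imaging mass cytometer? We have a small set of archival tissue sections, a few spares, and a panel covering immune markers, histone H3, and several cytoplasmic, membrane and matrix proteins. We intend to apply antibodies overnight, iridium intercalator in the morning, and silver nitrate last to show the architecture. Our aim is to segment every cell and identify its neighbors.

Take the silver nitrate out of the schedule. On iridium-stained tissue, even a 10 µM solution can generate flakes carrying both metals. They could become false cells with false neighbors, and excluding silver from the analysis would not clean the nuclear image. Proceed this way instead.

1. Wash off the antibodies with two changes of Tris-buffered saline. Stain with intercalator for ten minutes, return to buffer for five, and dip in doubly distilled water. Let the sections dry at room temperature overnight.
2. Recover the architecture from your best cytoplasmic, membrane and matrix channels. Map each one's 0.5th to 99.5th percentile range linearly onto zero to one, clip the extremes, and take their mean. Give this image and iridium to your segmentation software.
3. Confirm that iridium follows H3, both in overlays and by Pearson correlation of per-cell means.

This advice rests on practical observation, and the size of the effect is not established. Should silver prove indispensable, use your spares to test each stain separately and both together, with a water wash before roughly 10 µM silver. Require unchanged nuclei and no flakes.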